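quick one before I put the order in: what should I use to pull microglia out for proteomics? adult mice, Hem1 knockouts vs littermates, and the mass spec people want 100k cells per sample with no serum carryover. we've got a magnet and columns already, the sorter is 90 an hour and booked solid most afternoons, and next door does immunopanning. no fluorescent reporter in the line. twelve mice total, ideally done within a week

I'd use CD11b microbeads, after checking one knockout, and a papain-based adult brain dissociation kit with debris removal. You already have the magnet, and one adult brain usually gives 100,000 to 300,000 cells, so you shouldn't need to pool.

- Perfuse with cold PBS, dissociate, and remove myelin thoroughly so the columns don't clog. Adding a second column pass improves purity.
- Use 0.5% BSA instead of serum during labeling, then wash three times in plain PBS, since albumin also swamps the spectra. Move to a fresh low-bind tube for the last wash, count, and snap freeze.
- Run four mice a day over three days, with both genotypes each day. Try a spare mouse first to check the yield after washing.

The main catch is that CD11b beads also capture neutrophils, monocytes and border macrophages. Hem1 knockouts have systemic inflammation and neutrophilia, so contamination could look like a genotype effect. Stain a little of each sample for CD45, CD11b and Ly6G.

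The beads could also miss the most altered cells. Developmental loss of Arp2/3, which Hem1 helps activate, can leave some microglia CD11b low. Hem1 loss may differ, so stain the first knockout's input and flow-through too. If you're losing CD45 intermediate, CD11b low cells, use CD45 beads for both genotypes.

If purity is below about 90% or differs by genotype, enrich on beads and then sort CD45 intermediate, Ly6C and Ly6G negative cells in morning slots, including any CD11b low ones and excluding CD3 and CD19. That needs no reporter, and enrichment keeps the sort short. I'd skip immunopanning, because it depends on adhesion, which Hem1 loss may change.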